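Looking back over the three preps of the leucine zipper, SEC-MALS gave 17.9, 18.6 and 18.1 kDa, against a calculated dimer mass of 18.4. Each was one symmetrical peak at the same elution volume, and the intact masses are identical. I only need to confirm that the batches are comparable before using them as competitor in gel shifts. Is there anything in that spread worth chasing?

No, there is nothing there worth chasing. Your three values average 18.2 kDa and all lie within 3% of the calculated dimer mass, inside the roughly 5% accuracy expected of SEC-MALS on a protein this small. With identical intact masses and single symmetrical peaks at the same elution volume, the batches are comparable.

For the gel shifts, measure all three concentrations the same way, since an error there feeds directly into apparent potency. If the zipper has no tryptophan and little tyrosine, use absorbance at 205 nm in a compatible buffer. Quote concentrations consistently as monomer or dimer, keep the volume of storage buffer equal across lanes, and go ahead.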